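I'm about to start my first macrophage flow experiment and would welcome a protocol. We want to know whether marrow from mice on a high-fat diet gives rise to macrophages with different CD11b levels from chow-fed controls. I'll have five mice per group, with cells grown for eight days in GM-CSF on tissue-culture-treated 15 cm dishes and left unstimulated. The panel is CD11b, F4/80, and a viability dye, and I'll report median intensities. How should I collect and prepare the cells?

Your most important choice is how to detach them. They will cling hard, and you will be tempted to move the Accutase into the incubator. Resist that, because 5 minutes on the bench followed by 10 minutes at 37°C shifts CD11b intensity somewhat compared with an enzyme-free harvest on ice. The effect belongs to the warmer, longer incubation as a whole. The enzyme might clip the epitope, or the cells might redistribute the protein, but you needn't settle that to proceed.

1. Plate a companion dish from each mouse for a reference harvest. Stay with treated plastic, since untreated dishes change subset frequencies and make resting gene expression more inflammatory.

2. Let the Accutase reach room temperature. Remove the medium from the main dishes and rinse with PBS.

3. Cover the cells with Accutase for 10 minutes at room temperature throughout. Stagger the dishes so that each gets the same time.

4. Gently scrape off the cells still attached, pool them with those already released, and wash in cold staining buffer. This harvest gives CD11b intensity comparable to EDTA.

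5. Incubate the companion dishes in EDTA for 15 minutes on ice, then scrape. They will need heavy scraping, and roughly 30% of the cells will be dead.

6. Measure yield and viability for both harvests. You may not recover what a warm digestion would give.

7. Block Fc receptors, stain equal numbers of cells, and acquire everything at the same settings.

8. Compare each marker across harvests using matched live-cell gates. Expect F4/80 to differ moderately even when CD11b agrees. A difference beyond replicate variation shows that harvesting influences the number, without proving either method correct.

Report any such marker as harvest-dependent, and make your diet comparison on the room-temperature samples, with one CD11b median per mouse.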